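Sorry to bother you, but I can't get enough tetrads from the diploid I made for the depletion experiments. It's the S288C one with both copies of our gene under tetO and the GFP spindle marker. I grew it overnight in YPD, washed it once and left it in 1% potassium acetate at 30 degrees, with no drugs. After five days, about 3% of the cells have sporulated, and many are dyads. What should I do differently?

Your best bet is to change the pregrowth and lower the temperature. S288C sporulates poorly, and going straight from YPD into acetate at 30 degrees makes it worse. Dyads often mean that cells ran short of carbon.

- Patch fresh cells on GNA (5% glucose, 3% nutrient broth, 1% yeast extract, 2% agar) for a day, then repatch for another day.
- Wash twice in water and resuspend at an OD600 of about 1 in 1% potassium acetate with 0.005% zinc acetate. Supplement any auxotrophies at about a quarter of the usual concentration.
- Roll 2 mL in a loosely capped tube at 23 to 25 degrees for seven to ten days, since good aeration is essential.

Also streak the diploid on YP glycerol, because petites cannot sporulate, and start from a colony that grows well.

Run the parental diploid alongside. If only yours stays poor, suspect the tetO alleles, since the promoter may not give normal meiotic expression even without doxycycline. A plasmid carrying the gene under its own promoter, or a heterozygous diploid, should get around that. If your system is Tet-on, the gene needs doxycycline to be expressed.

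Even 10 to 15% sporulation is plenty for dissection. If you only need haploids of a particular genotype, random spore analysis on your current culture may be enough.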